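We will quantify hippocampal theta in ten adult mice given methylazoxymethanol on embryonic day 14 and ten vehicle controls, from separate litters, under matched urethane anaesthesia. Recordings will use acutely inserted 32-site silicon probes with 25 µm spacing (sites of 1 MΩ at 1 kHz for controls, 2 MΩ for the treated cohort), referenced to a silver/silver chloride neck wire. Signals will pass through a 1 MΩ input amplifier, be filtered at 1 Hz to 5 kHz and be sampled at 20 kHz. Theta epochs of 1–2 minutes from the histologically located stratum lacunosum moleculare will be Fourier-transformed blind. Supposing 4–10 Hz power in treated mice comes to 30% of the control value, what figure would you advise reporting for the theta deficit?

Each recording site forms a voltage divider with the amplifier input. Site impedance matters little when input impedance is far higher, but here the two are comparable, and the treated cohort has the higher-impedance sites.

Treating the quoted values as simple resistances, controls retain one half of the voltage and treated mice one third. The power ratio would then be 44% with identical brain activity. However, those values apply at 1 kHz. Metal sites are largely capacitive, so at 4–10 Hz their impedance will be roughly tens to a hundred or more times higher. Recorded voltage then becomes almost inversely proportional to site impedance. Doubling it halves the amplitude and leaves about 25% of the power.

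The observed 30% is close to that prediction, so the equipment could produce the entire difference. Blinding and correct laminar placement cannot remove this bias, and the estimate is too rough to support a numerical correction.

No theta deficit should be reported from these data, and certainly not 70%. Record both groups with matched probes and a headstage whose input impedance greatly exceeds site impedance at theta, around a gigaohm or more. Existing recordings could be rescued only by calibrating each probe and amplifier combination with known 4–10 Hz signals in saline.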